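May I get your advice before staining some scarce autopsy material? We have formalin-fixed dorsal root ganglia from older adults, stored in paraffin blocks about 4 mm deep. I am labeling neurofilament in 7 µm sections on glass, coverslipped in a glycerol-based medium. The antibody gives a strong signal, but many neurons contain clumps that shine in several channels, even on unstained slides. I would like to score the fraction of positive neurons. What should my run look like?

Those clumps are most likely lipofuscin, and the customary copper treatment after staining suits your experiment. Copper needs to precede the antibodies when whole blocks are labeled and solvent-cleared, because late treatment there suppresses the label together with the pigment. You are imaging 7 µm sections in glycerol, where the loss is usually modest.

Dewax, rehydrate, retrieve, block, and apply both antibodies as you already do. Once the secondary is washed off, dip the slides in water and place them in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, away from light. Try ten minutes first, extending the time if the clumps persist. Rinse with water, return to PBS, and mount.

Copper does not perform equally well in every lab, so spend a few neighboring sections on a check. Photograph treated and untreated slides, with and without primary, at one exposure. Confirm that the clumps dim while your weakest positive neurons remain distinguishable. Then set the scoring cutoff from the treated no-primary slides and apply it throughout.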